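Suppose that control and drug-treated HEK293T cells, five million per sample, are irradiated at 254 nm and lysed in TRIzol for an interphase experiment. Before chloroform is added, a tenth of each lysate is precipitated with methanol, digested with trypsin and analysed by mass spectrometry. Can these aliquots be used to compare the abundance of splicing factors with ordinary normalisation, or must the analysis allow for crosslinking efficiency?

Model answer: The design combines limited material with a reaction that probably reaches few of its targets. Such a reaction depletes a sample when a later step discards whatever failed to react. In interphase capture, unlinked proteins are extracted away, which is the likely reason that UV yields much less than 0.1% formaldehyde, the better choice for discovery from scarce cells.

These aliquots never meet that selection. They are withdrawn before the phases separate, and methanol precipitates protein whether or not it is attached to RNA. Recovery thus does not require a crosslink. The analysis should proceed normally, by normalising to total peptide signal and comparing replicates between treatments, with no correction for crosslinking efficiency.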